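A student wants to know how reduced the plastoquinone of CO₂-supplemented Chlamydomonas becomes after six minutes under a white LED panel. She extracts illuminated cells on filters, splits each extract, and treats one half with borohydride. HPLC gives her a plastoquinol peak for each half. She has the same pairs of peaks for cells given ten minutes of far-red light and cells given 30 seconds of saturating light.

Start with what the extract contains. Solvent collects both photoactive and stored plastoquinone, and borohydride reduces all of it. The untreated peak divided by the treated peak is therefore F, the reduced fraction of the total.

Let a be the rapidly accessible share, x its reduced fraction, and s the reduced fraction of the stores. Then:

F = ax + (1 − a)s.

Suppose the references set x to 0 and 1 while the stores remain at s₀. They give F_ox = (1 − a)s₀ and F_red = a + F_ox. Substitution yields:

100 × (F − F_ox)/(F_red − F_ox) = 100 × [x + (1 − a)(s − s₀)/a].

This equals the photoactive percentage only if the stores stay unchanged. With a near 0.3, any change in s is more than doubled. DBMIB agreement supports x = 1 in the brief reference but says nothing about s minutes later.

Thus moderate light can bring F to about two-thirds although F_red is about half. She should report F first, then both references and the uncapped index. Storage exchange remains an inference, so she should follow any overshoot over time, tracking total plastoquinone per cell to check for synthesis.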